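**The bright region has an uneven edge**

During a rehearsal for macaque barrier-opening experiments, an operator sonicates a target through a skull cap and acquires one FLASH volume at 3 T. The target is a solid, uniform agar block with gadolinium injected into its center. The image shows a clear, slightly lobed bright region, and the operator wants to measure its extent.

Keep the FLASH image and outline it normally. In living brain, circulating gadolinium brightens vessels that can masquerade as lobes of leakage, which is the reason to choose blood-suppressing T1-SPACE turbo spin echo there. Agar has no circulation, so these lobes cannot be vessels. Set a threshold above the plain gel's intensity, inspect the border in three planes, and multiply the voxel count by the voxel volume. When you move to animals, test SPACE against gradient echo yourself, because laboratories have had varying success with it.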